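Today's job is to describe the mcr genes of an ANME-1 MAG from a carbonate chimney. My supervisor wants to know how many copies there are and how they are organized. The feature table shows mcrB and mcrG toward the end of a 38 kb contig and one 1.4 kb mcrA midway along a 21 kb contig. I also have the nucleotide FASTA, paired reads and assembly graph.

A quick answer of "one mcrA, separate from mcrBG" could get both number and organization wrong. The listed gene is about 300 bp short, yet sits far from either contig end. It could be an extra, truncated copy, with the operon copy surviving as an uncalled stub.

I need two things above all. Are there XerC/XerD-type integrases flanking the short gene? And does the raw DNA between mcrG and the contig end match full-length ANME-1 McrA in a six-frame search? For a very short tail, I'll align nucleotides. Predicted proteins would miss it.

If both answers are yes, I'll align stub and short gene to a complete reference, looking for shared positions with different neighbors. After checking junction reads, the graph, and both contigs' coverage and affiliation, I can report a probable mcrBGA operon broken by assembly plus a separate truncated mcrA. If the tail is too short to search, I'll write "unresolved."

The precedent comes only from MAGs, so I'll suggest confirmation by PCR or long reads.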